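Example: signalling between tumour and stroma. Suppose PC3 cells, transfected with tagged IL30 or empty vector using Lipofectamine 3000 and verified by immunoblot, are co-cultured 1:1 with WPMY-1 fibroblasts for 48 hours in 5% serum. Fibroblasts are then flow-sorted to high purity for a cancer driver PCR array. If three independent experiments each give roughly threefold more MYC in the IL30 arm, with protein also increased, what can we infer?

Start with what differs between the arms. Both have the same fibroblasts, cell ratio, serum and sorting procedure, and the immunoblot confirms that the IL30 construct is expressed.

Lipid reagent and plasmid DNA can stress PC3 cells and alter what they secrete, so could the fibroblasts be responding to the transfection itself? That would explain the result only if one arm received substantially more of that stress. Here the control cells also receive Lipofectamine and vector DNA, so those effects are part of the baseline against which the threefold rise is measured. The relevant difference is the IL30 insert.

Next, consider where the signal comes from. Sorting to high purity lets us assign the MYC to the fibroblasts. A single hit on an array can arise by chance, but a similar rise in three independent experiments, accompanied by more protein, makes that very unlikely here.

Because the two cell types share medium and touch one another, the experiment leaves the route open. IL30 might act on the fibroblasts itself, or it might change another secreted or contact signal from the PC3 cells.

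We can infer that expressing IL30 in PC3 cells causes neighbouring WPMY-1 fibroblasts to increase MYC, by roughly threefold at the mRNA level and with a corresponding rise in protein, within 48 hours of co-culture.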